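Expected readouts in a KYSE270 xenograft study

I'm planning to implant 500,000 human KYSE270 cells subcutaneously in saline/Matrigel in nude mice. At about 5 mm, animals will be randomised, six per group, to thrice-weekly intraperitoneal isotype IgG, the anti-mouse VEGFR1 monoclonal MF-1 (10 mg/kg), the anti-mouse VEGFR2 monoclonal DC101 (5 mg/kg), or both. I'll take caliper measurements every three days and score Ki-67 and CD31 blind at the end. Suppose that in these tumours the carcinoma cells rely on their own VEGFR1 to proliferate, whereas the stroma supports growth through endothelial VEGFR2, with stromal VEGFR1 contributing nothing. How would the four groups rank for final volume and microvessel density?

I need to keep track of which species supplies each receptor. The carcinoma cells carry human VEGFR1, while the vessels and other stroma are mouse. Human VEGF-A activates mouse VEGFR2, so the graft can recruit vessels through the receptor that DC101 blocks.

Could the antibodies also inhibit the cancer cells directly? That would matter most for MF-1, because these cells depend on VEGFR1. It would need to bind the human receptor well enough to block signalling at tumour concentrations, though, and MF-1 and DC101 are mouse-selective reagents, with separate antibodies used for the human receptors. I therefore expect the carcinoma's VEGFR1 to keep working. MF-1 reaches only stromal VEGFR1, which contributes nothing here.

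I also wonder whether 5 mg/kg of DC101 is enough, since roughly 20 to 40 mg/kg is commonly used for maximal effect. Repeated doses should still give partial blockade in small tumours that need new vessels. That could narrow the separation, but it gives me no reason to change the order.

For both final volume and CD31 microvessel density, I expect IgG ≈ MF-1 > DC101 ≈ combination. DC101 should slow growth by restricting angiogenesis, and adding MF-1 should give no further benefit. Any fall in Ki-67 should occur in the two DC101 groups, secondary to poorer blood supply. The lack of an MF-1 effect would say nothing against the carcinoma's dependence on VEGFR1, because testing that requires a human-reactive blocker or knockdown in the KYSE270 cells.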